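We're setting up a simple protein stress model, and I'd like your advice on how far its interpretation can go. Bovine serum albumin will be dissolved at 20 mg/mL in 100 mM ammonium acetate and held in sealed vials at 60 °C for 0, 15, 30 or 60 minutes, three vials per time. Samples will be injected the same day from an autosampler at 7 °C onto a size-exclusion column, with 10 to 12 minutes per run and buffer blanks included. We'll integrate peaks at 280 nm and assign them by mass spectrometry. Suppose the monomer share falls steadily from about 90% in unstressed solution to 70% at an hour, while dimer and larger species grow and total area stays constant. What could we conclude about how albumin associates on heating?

Size-exclusion analysis suits soluble proteins whose assemblies survive dilution and pass through the column, so the question is whether heated albumin behaves that way.

Weak complexes could dissociate during cooling, the wait at 7 °C or the run. At 60 °C, however, albumin begins to unfold, exposing hydrophobic surfaces and allowing its free cysteine to exchange with disulfides. The resulting aggregates generally persist on cooling, while further growth essentially stops. Any dissociation would cause association to be underestimated and would not create a steady rise with heating time.

The method also relies on peak area representing protein mass. Large aggregates could be lost on the column or inflate the 280 nm signal by scattering. Constant total area argues against both, since substantial errors would have to cancel at every time point, and small oligomers scatter little. Association during electrospray cannot account for peaks already separated and measured by UV.

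The supported conclusion is that heating at 60 °C progressively converts albumin monomer into soluble dimers and larger species stable enough to survive cooling and chromatography. Their share rises from about 10% to 30% by mass in an hour, consuming about 22% of the starting monomer without appreciable precipitation. This applies to 20 mg/mL albumin in this buffer. The data do not reveal transient complexes in the hot solution, prove that dimers are obligatory intermediates or identify the bonds involved, although reducing and non-reducing SDS-PAGE would test for disulfide links.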